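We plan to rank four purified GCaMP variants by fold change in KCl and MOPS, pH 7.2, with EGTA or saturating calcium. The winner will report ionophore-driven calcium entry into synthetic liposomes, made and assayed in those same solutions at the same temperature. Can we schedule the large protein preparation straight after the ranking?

Choosing from such a simple test gives me pause, because differences can stay buried when a challenge of real use is missing. Grey mould mutants with weak antioxidant defences look nearly normal on detached tomato leaves, possibly because those leaves fight back feebly.

For GCaMPs, the usual omission is cellular magnesium. Millimolar amounts can raise calcium-free fluorescence severalfold without changing the maximum, and very unequally among point mutants, so sensors destined for cells must be compared with it present.

But that error requires magnesium at the destination, and your liposomes contain only the screening solutions. Your test already matches the job. Rank the four at equal concentration as planned, and book the large preparation for the next day.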